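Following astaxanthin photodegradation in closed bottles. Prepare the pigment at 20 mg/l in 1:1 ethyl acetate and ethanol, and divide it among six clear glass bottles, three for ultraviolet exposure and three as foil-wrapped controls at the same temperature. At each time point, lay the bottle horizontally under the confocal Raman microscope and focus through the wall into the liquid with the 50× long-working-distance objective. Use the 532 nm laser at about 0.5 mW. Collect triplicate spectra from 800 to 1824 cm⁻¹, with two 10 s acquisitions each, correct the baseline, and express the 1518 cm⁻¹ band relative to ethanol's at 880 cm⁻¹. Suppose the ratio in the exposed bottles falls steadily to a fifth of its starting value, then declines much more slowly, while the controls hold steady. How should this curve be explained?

The beam passes through glass, which has a Raman spectrum of its own. However, confocal focusing inside the liquid rejects most of it, and glass gives broad features, mainly below about 1200 cm⁻¹, which baseline correction separates from the narrow ethanol band. The astaxanthin C=C band at 1518 cm⁻¹ lies clear of them and is strongly resonance enhanced at 532 nm. The wall therefore accounts for neither the fall nor the slow tail.

The curve shows photodegradation of astaxanthin. Ultraviolet exposure disrupts the conjugated chain responsible for the band, while the steady controls exclude appreciable loss from temperature, storage or the measurement itself. About 80% of the original signal is lost in the first phase.

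Some slowing is expected because less pigment remains to absorb light and react. Accumulating products may also compete for the ultraviolet light or contribute weak C=C scattering of their own. Plot the logarithm of the ratio against time: a straight line indicates simple first-order loss, while a bend to a shallower slope indicates a distinct slower phase.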